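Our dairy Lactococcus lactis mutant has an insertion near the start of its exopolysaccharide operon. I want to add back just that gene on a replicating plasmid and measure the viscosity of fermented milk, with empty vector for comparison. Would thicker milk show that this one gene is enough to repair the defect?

Not by itself. Such a plasmid can also restore a downstream protein that the insertion silenced, even in every independent transformant, and empty vector won't reveal this. The effect is established only for Cel48F in one Clostridium cellulolyticum mutant and plasmid pairing, so check yours. Immunoblot equal loads of wild-type, mutant, empty-vector and complemented cultures for the relevant downstream proteins. If sensitive blots show they stay absent, credit your gene. If they return, first get independent evidence, such as normal viscosity from an equally polar allele retaining your gene's function (an approach used before, but not weighed against alternatives).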